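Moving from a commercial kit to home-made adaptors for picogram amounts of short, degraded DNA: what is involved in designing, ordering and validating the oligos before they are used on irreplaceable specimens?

Copy a published single-stranded design exactly, and allow one to two months for validation. I'd choose the Santa Cruz Reaction (Kapp and colleagues, 2021) for simplicity. ssDNA2.0 (Gansauge and colleagues, 2020 protocol) takes more work but better recovers the shortest fragments.

- Keep every published modification, since the phosphates permit ligation and the blocking groups suppress dimers. Check sequencer compatibility and use unique dual indexes.
- If you choose a topoisomerase design instead, digesting uracil-containing dimers with UDG and APE 1 can erase the sample's 3′ C-to-T signal. Where damage matters, order a dSpacer in place of the adaptor's uracil and omit the enzymes, accepting more dimer at very low input.
- Order the specified purification for each oligo, and ask for handling that minimises cross-contamination. Buy enough for the whole project.
- Resuspend at 100 µM in TE in the clean room, verify concentrations, and anneal adaptors to splints as published. Freeze single-use aliquots.
- Measure conversion by qPCR using a synthetic control oligo of about 40 bases, with water blanks to show background.
- Compare against your kit in triplicate on expendable degraded extract at roughly 10, 100 and 1,000 pg. Try the recommended adaptor concentration and twofold either side.
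- Sequence one to two million reads each, comparing unique mapped yield, insert lengths, dimers and damage at each end.

Switch once two independent batches match the kit with clean blanks. If dimers persist after titration, suspect oligo quality and request resynthesis. Keep some validated oligos for testing future lots, and commit at most half of any precious extract initially. For only a few dozen libraries, the kit is probably cheaper.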